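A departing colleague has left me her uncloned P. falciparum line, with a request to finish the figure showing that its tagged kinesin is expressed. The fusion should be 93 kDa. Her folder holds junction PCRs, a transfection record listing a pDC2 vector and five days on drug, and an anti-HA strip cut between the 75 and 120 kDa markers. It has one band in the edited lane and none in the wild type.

The strip stops below 168 kDa, which is where 3xHA-Cas9 from a pDC2 vector would run. These parasites could still be making it despite so little time on drug, and it can also give a band at roughly 95 kDa. Wild type would be blank whether her band is that product or the kinesin, and the junction PCRs only tell me about DNA.

I'll look up the vector, and if its Cas9 has HA, I'll repeat the blot on an uncut membrane after a long separation. Alongside wild type and her line, at the same stage, I want parasites with that Cas9 as their sole HA protein. Their lane counts only if I can see full-length Cas9. A kinesin band must be unique to her line.

The 95 kDa product is only thought to be a fragment, and I can't assume cloning would clear the plasmid. I'll therefore do a plasmid PCR and an anti-Cas9 blot, although that antibody could overlook a fragment. If I can't distinguish the bands, the figure waits for a clone shown to be Cas9-free.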